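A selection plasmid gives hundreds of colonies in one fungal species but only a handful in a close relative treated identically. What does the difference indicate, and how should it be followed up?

It usually means that the protocol suits one species better, most often because the other yields fewer protoplasts able to regenerate. Close relatives can differ considerably in wall composition and osmotic needs. The next candidates are overly harsh selection or weak marker expression, followed by poorer DNA uptake or integration. Colony counts alone cannot separate these.

First confirm the few colonies by subculture and PCR, since true transformants show that the marker can work. Then run both species with equal protoplast numbers, plating dilutions without selection before and after PEG. Include a water-lysed control to reveal surviving spores and hyphae, and compare transformants per viable protoplast.

If regeneration is poor before PEG, use younger mycelium, shorten the digest and compare 1.2 M sorbitol, 1 M sucrose and 0.6 M KCl in the plates. If it collapses afterwards, reduce the PEG concentration or exposure.

If survival is good, find the lowest drug dose that stops untransformed protoplasts on regeneration medium, and allow overnight recovery before applying it. Colonies that stay weak justify trying a native promoter on the marker.

Should numbers remain low, try an AMA1 replicating plasmid where the species supports it. A large increase implicates integration, which linear DNA or Cas9 cutting may improve, while little change suggests uptake, so vary PEG and calcium. Cross the PEG levels with equimolar sorbitol, sucrose and mannitol in the transformation buffer and PEG solution. Choose by transformant count, because in some fungi the best sugar for regeneration gives almost no transformants. Agrobacterium is the usual fallback, although a handful of verified transformants may already be all you need.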